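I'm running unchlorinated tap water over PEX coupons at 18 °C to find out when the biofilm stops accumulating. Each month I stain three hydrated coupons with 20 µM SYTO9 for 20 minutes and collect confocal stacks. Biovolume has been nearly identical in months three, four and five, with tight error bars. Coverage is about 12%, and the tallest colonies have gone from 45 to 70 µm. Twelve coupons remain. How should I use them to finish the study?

Use them to test whether the cells have leveled off too. Colonies like yours can take up stain mainly at the surface, leaving severalfold growth unrecorded. Tight error bars cannot expose a bias common to every coupon. The increasing height is a warning, though it is a poor measure of biomass.

1. Search existing XZ and YZ sections for dark centers in the largest colonies, and repeat this at each harvest.
2. Spend three coupons trying longer or stronger staining until interiors stop brightening, with a sterile blank for background. This may fail, since attenuation or cavities also darken centers.
3. Harvest the other nine over three months, cutting each in two and imaging one piece.
4. Sonicate the partner piece for about three minutes in filtered, dechlorinated water, scrape, rinse, and pool. Measure total and intact cells by flow cytometry, plus intracellular ATP. Convert using concentration × pooled volume ÷ sampled area.

Rising counts and ATP alongside hollow colonies and flat biovolume indicate continuing accumulation. In that case, keep the images for describing structure. Claim a plateau only if the independent measurements flatten as well.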